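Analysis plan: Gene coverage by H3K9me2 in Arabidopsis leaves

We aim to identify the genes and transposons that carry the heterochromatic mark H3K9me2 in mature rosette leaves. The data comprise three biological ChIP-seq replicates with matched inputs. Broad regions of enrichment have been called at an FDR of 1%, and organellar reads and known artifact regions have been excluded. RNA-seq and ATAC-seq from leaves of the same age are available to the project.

Inclusion criteria. We will retain every significant region found in at least two replicates and report the genes and transposons it overlaps.

Rationale. An additional requirement for overlap with accessible chromatin is appropriate for transcription factors and co-activators that occupy open DNA, because their calls in closed regions frequently prove false. Our target marks heterochromatin, so low accessibility gives no reason to doubt a call, and that requirement would eliminate most true domains. The ATAC-seq data will therefore be used for description only and will play no part in selecting regions.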